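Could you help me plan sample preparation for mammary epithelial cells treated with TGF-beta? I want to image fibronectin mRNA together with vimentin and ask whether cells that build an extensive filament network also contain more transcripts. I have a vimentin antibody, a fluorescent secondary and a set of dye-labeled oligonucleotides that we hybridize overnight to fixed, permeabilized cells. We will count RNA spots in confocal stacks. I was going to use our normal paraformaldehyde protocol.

Your normal protocol is a sound choice. Paraformaldehyde becomes a concern when probes are hybridized in living cells and their contacts with vimentin are read by proximity ligation. There, methanol followed by acetone can give more ligation signal even though the staining looks alike. You are doing conventional in situ hybridization on fixed cells, with no ligation signal to lose, so that gives you no reason to switch.

1. Fix treated and untreated cells identically, using your established paraformaldehyde conditions to hold the RNA through the overnight incubation.
2. Permeabilize, hybridize and immunostain as usual, keeping the reagents free of RNase.
3. Include one coverslip without probes and another without primary antibody to assess background in each channel.
4. Collect stacks through the full depth of the cells, with the same settings for both groups.
5. Count RNA spots and measure the vimentin network in each cell. Examine their relationship within each treatment, allowing for cell size, since larger cells may have more of both.

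Repeat with independent cultures before drawing conclusions.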